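A virologist whose virus makes cells glow green naturally assumes that dark cells are uninfected. But when the virus fuses and kills its hosts, the dying cells stop glowing, and the most advanced infections go uncounted. Any measurement can fail this way if damage removes the signal that reports it.

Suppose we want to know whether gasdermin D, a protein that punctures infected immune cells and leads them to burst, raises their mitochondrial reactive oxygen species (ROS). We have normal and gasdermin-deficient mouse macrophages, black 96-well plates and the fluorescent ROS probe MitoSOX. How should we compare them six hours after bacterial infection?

Here too, the worst affected cells fall silent. Burst macrophages, like darkened infected cells, drop out of the total, and mostly from the normal wells. Losing half would conceal a doubling of ROS per cell, making gasdermin look irrelevant.

The virologist can find dark cells by their clustered nuclei, but finding a burst macrophage won't restore its signal. We need to keep it whole, and glycine happens to prevent rupture while leaving gasdermin pores working. Run both genotypes, infected and uninfected, with and without 5 mM glycine, from an hour before infection through to reading. Before staining, measure lactate dehydrogenase, an enzyme spilled by burst cells, and confirm that glycine lowers its release from normal cells to the deficient cells' level. Then look for higher ROS in normal cells that emerges with glycine.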